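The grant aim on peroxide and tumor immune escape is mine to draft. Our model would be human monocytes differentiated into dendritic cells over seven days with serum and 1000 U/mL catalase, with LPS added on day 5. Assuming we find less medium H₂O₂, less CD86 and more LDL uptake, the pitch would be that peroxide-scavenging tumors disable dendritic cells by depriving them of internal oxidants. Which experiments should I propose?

The premise needs fixing first. In this model, a drop of about a third in medium peroxide comes with an intracellular oxidant signal some 60% above control. Suppressing those oxidants with MitoQ or diphenyleneiodonium (DPI) improves CD86, and MitoQ reduces LDL uptake. An aim built on internal deprivation would point the wrong way.

I'll begin with paired measurements. Every culture will supply supernatant for Amplex and cells for CellROX cytometry, compared with untreated cells from the same person. I must write "oxidant signal" throughout, since CellROX does not single out H₂O₂.

The causal test belongs in that same first experiment. Cultures with and without catalase will each get vehicle, 20 nM MitoQ or 10 µM DPI, and we'll read phenotype, signal and viability on day 7. My criterion for a contribution will be a lower signal together with a weakened catalase effect in viable cells.

If the brighter signal comes from extra production, as I expect it does, reviewers will want the source. I can't promise that from DPI, which hits both NADPH oxidase and mitochondrial flavoproteins.

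Specificity comes next. I'll substitute 250 U/mL glutathione peroxidase, which lowers CD80/CD86 more modestly, include inactivated catalase, and assay our stock for endotoxin. If the cells are compensating for peroxide lost outside, the rise should require active enzyme. If instead catalase or a contaminant is steering them toward a macrophage-like identity, those controls will help show which ingredient matters.

Tumor cocultures are a further step, with different scavengers and exposures. There I'll propose measuring inside and outside first, and commit to the full inhibitor series only once we see a rise.

I'll rewrite the aim to ask how intracellular oxidants contribute to dendritic cell dysfunction when external peroxide is removed, and budget for both assays and both compounds from the beginning.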